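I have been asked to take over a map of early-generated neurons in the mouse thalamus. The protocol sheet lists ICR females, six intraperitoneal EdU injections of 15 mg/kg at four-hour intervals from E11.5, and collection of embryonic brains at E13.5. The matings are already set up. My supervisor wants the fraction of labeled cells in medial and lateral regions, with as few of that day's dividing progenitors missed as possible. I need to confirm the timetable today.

A hurried map made with too few injections could miss progenitors that pass through S phase between doses, and I might mistake those gaps for a regional difference in timing. That is the reason for the close spacing on the sheet.

Is there any reason to loosen it? There would be if these animals had to be born and raised. At this stage and dose, injecting ICR dams every four hours can lose nearly all the pups through stillbirth or abandonment, and I would then use four injections six hours apart.

But the brains come out at E13.5, days before delivery. Nothing in this experiment depends on birth or nursing, so dropping injections would give up coverage to protect against a loss that cannot occur.

I will confirm all six, at noon, 16:00, 20:00, midnight, 04:00, and 08:00. EdU can still harm tissue, so I will make the routine check of morphology and dying cells against vehicle controls. Then I will divide EdU-positive nuclei by total nuclei in each region, using matched section levels.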